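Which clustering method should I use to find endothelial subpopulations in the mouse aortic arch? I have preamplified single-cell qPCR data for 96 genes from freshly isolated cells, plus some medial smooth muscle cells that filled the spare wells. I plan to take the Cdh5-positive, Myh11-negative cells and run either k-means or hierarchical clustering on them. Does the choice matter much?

Best answer: Check your selection first, because it may leave nothing to cluster. Aortic endothelial cells can all show faint Myh11 after preamplification. Evidence is sparse, so plot yours against those muscle cells. If the midpoint between the median Ct values falls in a clear gap, keep Cdh5-positive cells with later or undetected Myh11, flagging any overlap. Verify that they generally express Gpr116 and Eltd1, with little or no Lgr6 and Mrgprf, which mark muscle. Hierarchical clustering is then a reasonable start, but distrust clusters that follow residual Myh11.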